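## Ly6G in the colon is not just neutrophils

Ly6G is the standard mouse neutrophil marker, but reading Ly6G staining or Ly6g RNA in the colon as neutrophil infiltration is unsafe. In mice, distal colonic epithelium stains strongly for Ly6G even without infection, while proximal epithelium shows little or none. Distal colonocytes also carry abundant Ly6g RNA. A Ly6G-only readout can therefore make healthy distal colon look inflamed, or turn a difference in sampling position into an apparent difference in infiltration.

## What to do

Identify neutrophils with independent markers. In single-cell data, use Csf3r and Cxcr2 for neutrophils, and Epcam, Krt8 and Krt18 for epithelium.

In sections, neutrophil elastase is a workable choice:

1. Cut 10 µm frozen sections of proximal and distal colon, including healthy controls.
2. At room temperature, fix in 4% paraformaldehyde for 15 minutes and permeabilise in 0.3% Triton X-100/PBS for 10 minutes.
3. Block in 3% BSA/PBS for 1 hour.
4. Incubate with conjugated antibodies against elastase and Ly6G overnight at 4 °C.
5. Wash in PBS/0.1% Tween-20, stain with phalloidin for 30 minutes, mount with DAPI and image by confocal microscopy.

## Why it happens

Distal colonocytes express Ly6g themselves, and infiltrating neutrophils are not the main source of the epithelial signal.

## Checking your system

If your system differs, stain healthy distal colon, where neutrophils are scarce, with your Ly6G antibody. If the epithelium stains, Ly6G alone cannot measure infiltration there.

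Where epithelium stains and you still need Ly6G-based counts, the first thing to try is excluding it with an EpCAM or E-cadherin co-stain. This masking is untested and could miss intraepithelial neutrophils.

## Where it applies

The pattern holds in frozen sections and single-cell RNA data from young adult female BALB/c mice, before and during Salmonella infection. Males, other strains, caecum, small intestine, paraffin sections, flow cytometry, differences between antibody clones and anti-Ly6G depletion are untested, so treat epithelial Ly6G as a possibility to control for there. Neutrophils still express Ly6G, and its use in blood and spleen stands.

By default, identify neutrophils in mouse colon with an independent marker, and do not count Ly6G alone as infiltration.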